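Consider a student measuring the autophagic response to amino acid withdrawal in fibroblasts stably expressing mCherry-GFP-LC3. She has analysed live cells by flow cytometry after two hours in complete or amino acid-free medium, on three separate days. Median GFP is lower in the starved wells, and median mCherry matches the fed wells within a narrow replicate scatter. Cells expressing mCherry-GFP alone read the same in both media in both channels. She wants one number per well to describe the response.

The usual per-cell ratio suits this experiment. Lysosomal acid quenches GFP, while mCherry continues to fluoresce and indicates how much reporter the cell contains.

That reasoning fails when lysosomes destroy an appreciable amount of mCherry during treatment. In some lines, red falls nearly as far as green within six hours, and division cancels much of the response. The two losses must then be scored separately, each corrected against a line lacking the LC3 fusion. Here, however, mCherry is unchanged, and the control cells show no nonspecific shift that could conceal a loss. The denominator is sound, and dividing by it reduces noise from unequal expression.

The analysis proceeds as follows.

1. Gate live, single, reporter-positive cells, using the same gates and compensation for both media. Take care to retain cells whose GFP has dimmed.
2. Divide GFP intensity by mCherry intensity for every cell.
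3. Take the median of these ratios in each well.
4. Divide that median by the average of the fed-well medians from the same plate. This is the number to report, and a value below one indicates increased delivery of LC3 to acidic compartments.
5. Average replicate wells within each day, and estimate the effect and its uncertainty with the three days as independent replicates.
6. Confirm that bafilomycin A1 largely prevents the fall, and support the result by LC3 immunoblotting with and without bafilomycin.

The student can interpret a reproducible, bafilomycin-sensitive decrease as increased autolysosome formation. The ratio does not by itself establish how much of the delivered protein has been digested.

Laboratories differ in how soon they see mCherry decline, so compare treated and untreated red intensities again whenever the line, treatment or duration changes. For these two-hour samples, that comparison is already in hand, and the student can go ahead with the ratio.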